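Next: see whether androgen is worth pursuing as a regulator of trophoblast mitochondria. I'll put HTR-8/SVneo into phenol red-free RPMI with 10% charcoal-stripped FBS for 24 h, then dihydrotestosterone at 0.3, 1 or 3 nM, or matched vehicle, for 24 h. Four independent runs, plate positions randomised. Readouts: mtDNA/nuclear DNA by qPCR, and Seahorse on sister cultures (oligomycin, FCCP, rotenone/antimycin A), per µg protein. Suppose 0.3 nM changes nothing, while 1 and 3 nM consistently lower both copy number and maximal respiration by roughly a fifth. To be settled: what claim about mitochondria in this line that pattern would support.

I'm measuring two different things: mitochondrial genomes per nuclear genome, and uncoupled oxygen consumption per unit protein. Could dying cells lower both without any regulation of mitochondria? Simple cell loss largely divides out of each, so I would need a sizeable population of damaged cells that stayed attached and contributed protein and nuclear DNA. For a fall of a fifth, roughly a fifth of them would have to have lost their mitochondrial contribution, or more would have to be partly injured. That is implausible after a day with 1 to 3 nM DHT, a receptor-level concentration far below those at which steroids are nonspecifically toxic. Vehicle and stripped serum are shared, and damage on that scale should show in morphology and protein yield.

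The denominators could also move. More cells in S or G2 would raise nuclear DNA per cell, while larger cells would dilute respiration per microgram. But nuclear DNA would need to rise by a quarter on average, which is a major cell-cycle shift, and protein would have to rise similarly without mitochondria keeping pace. A poorly chosen FCCP dose could lower apparent maximal respiration, but it could not affect the qPCR. If DHT did nothing, I would expect both ratios to sit at vehicle levels, as they do at 0.3 nM. In dividing cells, a modest slowing of mitochondrial biogenesis could plausibly produce this decline within a day.

I would therefore claim that 24 hours of DHT at 1 to 3 nM lowers relative mtDNA copy number and maximal respiratory capacity by about 20% in HTR-8/SVneo. The parallel falls fit reduced mitochondrial content, without establishing that individual mitochondria are defective, that the androgen receptor is responsible, or that primary trophoblast behaves likewise. That makes androgen worth pursuing, and I would next try receptor blockade or knockdown alongside a measure of mitochondrial mass, such as citrate synthase activity.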